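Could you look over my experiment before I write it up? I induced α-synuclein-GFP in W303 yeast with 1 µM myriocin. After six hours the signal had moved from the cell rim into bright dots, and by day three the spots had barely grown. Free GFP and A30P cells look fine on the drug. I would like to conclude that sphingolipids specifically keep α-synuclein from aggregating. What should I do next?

Dots like these can arise because sphingolipid-depleted yeast mishandle membrane-targeted proteins generally. Even harmless GFP can turn punctate and toxic once anchored to the plasma membrane. Free GFP and A30P barely load that machinery, so they miss this.

Add Ras2's last nine residues to GFP's extreme C terminus, keeping your vector and promoter. Confirm rim localization, harmlessness and comparable abundance without drug, then repeat the treatment. Compare puncta and, separately, each construct's treated growth divided by untreated growth. Similar responses indicate a general defect. Only α-synuclein's excess over anchored GFP might be specific.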